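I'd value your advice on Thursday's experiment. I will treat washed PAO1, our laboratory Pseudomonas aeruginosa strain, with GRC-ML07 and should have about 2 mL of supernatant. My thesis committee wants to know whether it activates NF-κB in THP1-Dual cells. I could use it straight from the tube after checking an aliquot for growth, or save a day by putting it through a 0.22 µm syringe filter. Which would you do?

Use it straight from the tube and spend the day on the growth check. When P. aeruginosa is killed with this lysin at 1 mg/mL, the supernatant raises NF-κB activity roughly sixfold, and a 0.22 µm filter wipes out the rise. The shortcut could have you telling your committee that an active sample is inert.

On Thursday, reserve about 1.3 mL untouched and filter the rest. That matched filtrate will show whether the loss also occurs with your strain, dose and membrane. Put 100 µL from each tube on Mueller–Hinton agar at 37 °C overnight.

On Friday, continue only if both plates are free of colonies, because live Pseudomonas would muddle the result. Seed 50,000 cells per well in 180 µL and add 20 µL of untouched supernatant, filtrate, buffer or lysin alone. Read the reporter 20 hours later and check viability.

If the cells are healthy and the filtrate reads lower, filtering has cost you signal. Show the committee the unfiltered result as your answer, with the filtrate beside it for comparison.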